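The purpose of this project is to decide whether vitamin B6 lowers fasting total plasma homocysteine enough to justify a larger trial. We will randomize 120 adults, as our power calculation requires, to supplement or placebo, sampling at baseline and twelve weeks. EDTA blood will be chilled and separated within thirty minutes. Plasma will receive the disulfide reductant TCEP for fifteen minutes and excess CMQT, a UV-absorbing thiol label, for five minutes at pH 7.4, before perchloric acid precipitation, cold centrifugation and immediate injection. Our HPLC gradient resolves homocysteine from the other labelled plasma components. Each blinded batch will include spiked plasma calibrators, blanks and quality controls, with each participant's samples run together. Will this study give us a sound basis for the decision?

Blood cells keep exporting homocysteine after a sample is drawn, so could handling blur a modest treatment effect? At room temperature the plasma level rises by roughly a tenth per hour. Chilling and separating within thirty minutes makes that small, and it applies equally to both arms.

What happens once TCEP frees homocysteine from its disulfides? The thiol could reoxidize, but the reductant is still present, and CMQT labels thiols rapidly at this pH. TCEP can also consume some label, yet the label is in excess, and plasma calibrators undergo the same chemistry. Acid, cold and immediate injection then leave little opportunity for the product to change, while the gradient separates it from the other labelled components.

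Could the supplement itself interfere? That would matter more, since it would affect only one arm. Vitamin B6 raises pyridoxal phosphate, an aldehyde that can close a ring with homocysteine and hide its thiol. But even with supplementation it generally circulates at a few tenths of a micromole per litre, largely bound to albumin, against about ten micromoles of homocysteine. Cysteine competes for the same aldehyde and is some twenty times more abundant than homocysteine. The share trapped during a twenty-minute preparation should therefore be far below any reduction worth pursuing.

Then there are the participants, whose diets and folate status will drift over twelve weeks, and whose unusually high baseline values will tend to fall anyway. Would that imitate a benefit? Randomization exposes the placebo group to the same changes, so comparing the arms removes them on average. Running each person's samples together also keeps differences between batches out of their measured change, and the sample size meets the power calculation.

None of these effects looks large enough, or uneven enough between arms, to mislead. I am confident that the study will give a sound basis for deciding on a larger trial, and I would go ahead as planned.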